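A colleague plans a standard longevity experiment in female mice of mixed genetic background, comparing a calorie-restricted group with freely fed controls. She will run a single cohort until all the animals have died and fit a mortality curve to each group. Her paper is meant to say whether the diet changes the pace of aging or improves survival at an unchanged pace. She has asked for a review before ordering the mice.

The natural first move is to test the Gompertz slope and baseline and name the effect after whichever is significant. That would overreach. In genetically diverse females, restriction can shift both parameters in one cohort and neither significantly in another with different husbandry, although hazard falls by about half in each.

Her main result should be Kaplan–Meier curves with a Cox hazard ratio, presented as evidence about survival alone.

Before she prints any parameters, it is worth fitting from the diet's start and comparing each line with age-binned log hazards. She can then delay entry beyond the first 5–10% of deaths and, separately, censor when 90–95% are dead. Poor fit or a shifting interpretation calls for curves and age-specific hazard ratios. Stable estimates can appear with intervals, as belonging to this cohort.

To classify the diet, she needs independent cohorts analyzed from the same age, a direct comparison of both effects, and a split that repeats under stated conditions. The review approves the experiment and removes the aging-rate verdict from its aims.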